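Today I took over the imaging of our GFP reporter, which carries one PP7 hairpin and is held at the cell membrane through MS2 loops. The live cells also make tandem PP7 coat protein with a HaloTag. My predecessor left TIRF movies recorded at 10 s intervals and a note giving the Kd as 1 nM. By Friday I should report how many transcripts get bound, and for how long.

In living cells, this protein holds one hairpin for only three or four seconds, despite its Kd, and others then take its place. A lost spot usually means it has let go, so those movies cannot time binding. I will reshoot with sparse label every 0.2 s and fit the on times, barely bridging gaps and checking bleaching by changing laser power. To count bound transcripts, I will label fully, image every 2 s for five minutes, and accept any with one stay of 8 s or longer. That cutoff stays out of my dwell fit.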